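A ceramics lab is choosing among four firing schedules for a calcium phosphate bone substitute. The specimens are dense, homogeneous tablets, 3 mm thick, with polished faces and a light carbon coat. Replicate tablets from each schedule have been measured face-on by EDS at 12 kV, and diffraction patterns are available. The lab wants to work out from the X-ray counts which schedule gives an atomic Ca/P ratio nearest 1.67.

Each element's counts depend on its concentration within the excited volume and the fraction of its X-rays that escape. Standard corrections recover concentration by assuming that this volume is uniform and lies beneath a flat surface. Rough, layered coatings violate those assumptions and call for polished cross-sections. These tablets are already flat, homogeneous and far thicker than the beam's reach of roughly 1–1.5 µm, so the corrections apply. It follows that Ca/P equals the reported calcium atomic percent divided by the phosphorus atomic percent. Average the face-on ratios, rank by distance from 1.67, and confirm the phases by diffraction.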